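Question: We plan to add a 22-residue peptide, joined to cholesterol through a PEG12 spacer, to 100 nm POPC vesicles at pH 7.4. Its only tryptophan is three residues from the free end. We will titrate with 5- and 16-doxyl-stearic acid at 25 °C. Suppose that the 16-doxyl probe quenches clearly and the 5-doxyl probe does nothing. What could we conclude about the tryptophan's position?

Best answer: You would be inferring a position from contact with a marker on a flexible chain. Such a marker reports encounters wherever it travels, so a signal need not come from its nominal location.

Your 16-doxyl group is drawn near the bilayer centre, but it ranges widely. It can quench a water-exposed surface tryptophan, probably by snorkeling up to the interface. Calling the residue buried could therefore put it 1–2 nm too deep. A buried residue usually responds to both probes.

Your pattern would yield no depth. Verify that both probes entered the vesicles, since snorkeling doesn't fully explain a silent 5-doxyl. Then titrate acrylamide with and without vesicles, exciting at 290 nm, alongside an untagged control. Burial should sharply reduce the quenching constant, whereas a surface residue can keep about 60–100% of its buffer value. Compare spectra too: brighter, blue-shifted emission favours burial, and a peak near 350 nm favours exposure. Because free peptide also looks exposed, confirm binding with the membrane dye di-8-ANEPPS. If the peptide binds and stays accessible, place its tryptophan at or just above the headgroups.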